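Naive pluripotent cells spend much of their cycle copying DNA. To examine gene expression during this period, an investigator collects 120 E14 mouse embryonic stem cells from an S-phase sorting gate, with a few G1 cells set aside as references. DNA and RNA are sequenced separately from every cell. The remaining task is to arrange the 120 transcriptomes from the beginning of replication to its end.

Stage each cell by its G1-corrected DNA profile, using 100 × replicated bins / analyzed bins. Keep cells scoring 10–90%, and fit log expression against that score to find progression markers, which transfer poorly between systems. Seurat's defaults can label most such cells G1, far above the quarter expected from zero-centered scores, because two negative scores suffice. The scarce S and G2/M calls tend to mark early and late S, respectively. Exact proportions are poorly established, so compare labels with the DNA, and never discard cells for a G1 label alone.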